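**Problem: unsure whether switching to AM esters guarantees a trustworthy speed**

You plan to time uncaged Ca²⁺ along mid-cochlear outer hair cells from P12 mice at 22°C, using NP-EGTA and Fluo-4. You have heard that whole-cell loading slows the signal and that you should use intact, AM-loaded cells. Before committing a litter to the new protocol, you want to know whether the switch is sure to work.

**Answer.** It is sure to remove pipette exchange, and it is the right default. After whole-cell loading, these cells carry the signal from apex to base at roughly one third of the intact-cell speed. Leaving them intact avoids the exchange whether fresh chelator, overall buffering or washout is responsible.

It does not guarantee an exact native speed. AM loading leaves reagent concentrations unknown, and the much larger responses probably saturate Fluo-4, which could overstate speed and obscure directional differences.

**Action.** Dilute 4 mM DMSO stocks of both esters to 20 µM in DMEM plus 250 µM sulfinpyrazone just before use. Load for 40 min at 37°C, give three L-15 rinses, and immediately image cells free of swelling or blebs. Flash one pole at 355 nm and follow ΔF/F₀ along the axis over time.

If responses plateau, cut the flash until they are clearly smaller. Any inflation from saturation would show as a drop in speed, in which case report speed against amplitude. Commit the litter to AM loading and take your speeds from the intact cells.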